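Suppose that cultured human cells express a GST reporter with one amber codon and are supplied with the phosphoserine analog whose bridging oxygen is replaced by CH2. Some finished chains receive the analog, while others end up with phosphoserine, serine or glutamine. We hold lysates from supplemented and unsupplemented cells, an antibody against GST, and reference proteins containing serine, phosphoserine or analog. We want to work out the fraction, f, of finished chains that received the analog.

The methylene bridge is what distinguishes these chains. Although pKa reasoning predicts weaker retardation, on Phos-tag gels they can lag far behind even phosphoserine. A brief run therefore divides N chains into fN above and (1 − f)N below, where serine and phosphoserine still travel together. With linear detection and even transfer, intensities are U = kfN and L = k(1 − f)N, giving f = U / (U + L). Running until phosphoserine resolves can spread U into the background, lowering the estimate. Hence, stop once the analog band is distinct and compact. The ordering is empirical and sparsely tested, so verify it with the references.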